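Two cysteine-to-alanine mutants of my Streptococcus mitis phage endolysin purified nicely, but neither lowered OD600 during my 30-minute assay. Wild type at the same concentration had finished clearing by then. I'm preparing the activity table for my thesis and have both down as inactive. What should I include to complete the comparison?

Hold off on "inactive" until you have recorded for at least three hours. Impaired endolysins can idle beyond an hour, then clear cells rapidly and approach wild-type killing. Yours may not, but 30 minutes cannot tell you.

Let any decline finish, correct against enzyme-free cells, and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)], using high and low plateaus A1 and A2, midpoint t0, and width τ. Give your table separate columns for lag, t0 − 2τ, and maximal rate, (A1 − A2)/(4τ). For anything still flat, state the time and dose tested.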